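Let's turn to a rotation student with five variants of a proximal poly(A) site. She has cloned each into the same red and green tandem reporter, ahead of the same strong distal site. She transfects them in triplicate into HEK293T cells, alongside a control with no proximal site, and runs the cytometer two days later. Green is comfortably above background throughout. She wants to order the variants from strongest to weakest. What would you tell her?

Tell her to rank them from the data she has. She takes median log2(RFP/GFP) in the red cells, subtracts the control, and averages her replicates. The highest value marks the strongest site.

When would we hesitate? If she were comparing cell lines, transient plasmids could blur a real difference, and we would ask for piggyBac integration. But notice that every variant went into HEK293T. She is comparing sites within a single line, and transient transfection does that job well. She can draw her figure this afternoon.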